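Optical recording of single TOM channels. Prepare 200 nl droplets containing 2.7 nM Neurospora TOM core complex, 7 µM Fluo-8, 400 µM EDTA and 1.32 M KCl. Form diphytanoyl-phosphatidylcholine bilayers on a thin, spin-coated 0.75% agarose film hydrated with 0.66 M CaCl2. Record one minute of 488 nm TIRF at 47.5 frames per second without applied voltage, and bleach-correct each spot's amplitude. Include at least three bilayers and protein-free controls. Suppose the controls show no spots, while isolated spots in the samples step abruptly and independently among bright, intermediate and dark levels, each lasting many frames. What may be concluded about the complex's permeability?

Let's follow one TOM complex. It leaves the droplet, enters the bilayer and finds concentrated calcium on one side and dye on the other. Even without voltage, calcium runs through its open pores and lights a local plume. The large droplet and its EDTA keep that gradient going for our minute of recording.

Could we be watching bleaching or blinking? Each spot comes from many dye molecules that diffusion continually replaces, so these cannot give abrupt, reversible steps. Lipid defects should also appear in our controls, and bilayer-wide disturbances would change spots together.

Our complex may also brush against the agarose and stick, which could favour closure. That could substantially alter the time spent in each state, but the steps would still be real changes in flux.

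We can therefore conclude that individual complexes pass calcium and switch among three permeability states without applied voltage. Since the core complex has two Tom40 pores, the natural reading is two, one and neither open, especially if the intermediate level lies about halfway. Dark means below detection, and these results do not establish protein transport or gating rates in mitochondria.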